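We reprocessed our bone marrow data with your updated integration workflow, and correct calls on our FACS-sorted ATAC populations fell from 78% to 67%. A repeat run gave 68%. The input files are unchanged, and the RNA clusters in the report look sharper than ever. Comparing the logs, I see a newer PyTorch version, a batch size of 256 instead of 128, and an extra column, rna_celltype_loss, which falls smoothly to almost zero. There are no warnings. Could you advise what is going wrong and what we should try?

The likeliest cause is the new RNA cell-type loss. Adding one to a joint embedding usually fails to improve ATAC calls, and in some methods, including GLUE, tends to worsen them even for shared types. It rewards separating labelled RNA cells, possibly using features that ATAC lacks, which would give sharper RNA clusters but worse alignment. A loss near zero only shows that the RNA training labels have been fitted. Your repeat makes chance unlikely, batch size is a distant second, and PyTorch is the least likely explanation.

I would try the following, keeping the seed fixed:

1. Set the cell-type loss weight to zero and change nothing else in training. Label ATAC cells in both versions from their 30 nearest RNA neighbours, since the classifier head will now be untrained. Recovery to about 78% only with the loss off confirms the cause, and I would then leave it off.
2. If you want the supervision, try a tenth and a hundredth of the current weight, perhaps introducing it after the modalities have aligned, though neither may help. Keep it only if it beats the run without it by more than the variation between seeds.
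3. If removing it does not help, restore the batch size to 128. At the same epoch count, 256 gives half as many updates.
4. If the gap remains, rerun the old workflow in its old environment, then upgrade only PyTorch. Compare the full configs for changed defaults too, and use the old version meanwhile.

Compare the confusion matrices as well. Extra errors among neighbouring progenitors would fit a continuum being forced into discrete classes. If you tune against the FACS labels, hold back a donor or replicate for the final accuracy figure.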